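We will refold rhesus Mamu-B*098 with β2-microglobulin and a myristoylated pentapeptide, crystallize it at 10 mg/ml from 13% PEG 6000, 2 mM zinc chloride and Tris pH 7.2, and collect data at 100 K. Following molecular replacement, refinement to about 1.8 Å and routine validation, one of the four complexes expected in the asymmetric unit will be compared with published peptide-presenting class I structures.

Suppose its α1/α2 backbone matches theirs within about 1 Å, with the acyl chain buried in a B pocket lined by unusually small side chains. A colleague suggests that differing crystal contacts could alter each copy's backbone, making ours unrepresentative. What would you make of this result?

The result has two parts: a conventional α1/α2 backbone, and a B pocket whose small side chains leave room for an acyl chain. At about 1.8 Å, with satisfactory validation, both the main chain and the pocket lining should be well defined.

The four copies will have different neighbours in the lattice, so it is reasonable to ask how much that could change them. Crystal contacts typically move surface loops and exposed side chains, and can alter the orientation of α3 and β2-microglobulin relative to the groove. The α1/α2 platform, with its two helices packed on an eight-stranded sheet, is much less pliable. Copies in one crystal commonly agree over this region to roughly half an ångström, which is too little to alter the comparison being made.

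For the chosen copy to mislead, packing would have to force an otherwise unusual groove into the same shape as published class I molecules, themselves crystallized in many different lattices. That is an implausible coincidence. The concern would carry more weight if the claim rested on a novel helix displacement next to a crystal contact, but here the finding is similarity. Furthermore, the small residues lining the pocket are fixed by the sequence and present in every copy, and the buried acyl chain is shielded from neighbouring molecules. All four complexes will be built during refinement, so their mutual deviation can be quoted in a sentence, and using the best-ordered one for comparison is normal practice.

I would accept the structure as representative. Mamu-B*098 retains the backbone of a peptide-presenting class I molecule and accommodates the myristoyl group through small side chains that create a roomy B pocket, without any major remodelling of the groove.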